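When can I borrow a calibration? Fluorescent redox sensors are interpreted against the potential at which they are half oxidized. Attaching an enzyme can lower that midpoint, possibly through strain, so the unfused sensor's value makes cells seem too oxidizing.

Likewise, a faster calcium indicator can give smaller peaks in stimulated neurons, probably in part because the microscope misses brief flashes. Its predecessor's norms then make healthy animals look impaired. Both calibrations attribute the old molecule's behaviour to its replacement.

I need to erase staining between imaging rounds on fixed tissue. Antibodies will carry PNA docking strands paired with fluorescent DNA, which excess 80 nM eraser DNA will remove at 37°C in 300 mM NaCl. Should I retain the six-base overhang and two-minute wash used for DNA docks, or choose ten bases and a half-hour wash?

My replacement molecule is the dock, and my inherited calibration is the wash time. I suspect that it overstates erasure, leaving fluorescence that I would assign to the next antigen.

Neither parallel supplies the correction. In solution under these conditions, DNA displacement from PNA keeps getting faster through ten toehold bases, whereas all-DNA exchange saturates near six. Even ten only brings it towards 10⁵ M⁻¹s⁻¹, about tenfold below DNA's ceiling. I will take ten bases and the longer wash, since 90% removal would need roughly 5–16 minutes in solution. Tissue could be slower, so I will first image erasure over an hour and see when it reaches the unstained background.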